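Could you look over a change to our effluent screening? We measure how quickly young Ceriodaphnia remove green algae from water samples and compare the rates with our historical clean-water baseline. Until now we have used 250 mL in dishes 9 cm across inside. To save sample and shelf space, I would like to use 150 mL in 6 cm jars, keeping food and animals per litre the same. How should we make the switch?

Use dishes about 7.6 cm across, filled 3.3 cm deep. That preserves your ratio of water depth to diameter, r = 0.44, following D = (4V/(πr))^(1/3) in centimetres and millilitres.

The jars would double that ratio. In relatively deeper water, cladocerans tend to swim more slowly and clear less, which could make harmless effluent look inhibitory despite normal oxygen and animal-free controls.

The evidence comes from Daphnia and Moina, and ratio matching itself is untested, so run old and new dishes together in clean water before reusing your baseline.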